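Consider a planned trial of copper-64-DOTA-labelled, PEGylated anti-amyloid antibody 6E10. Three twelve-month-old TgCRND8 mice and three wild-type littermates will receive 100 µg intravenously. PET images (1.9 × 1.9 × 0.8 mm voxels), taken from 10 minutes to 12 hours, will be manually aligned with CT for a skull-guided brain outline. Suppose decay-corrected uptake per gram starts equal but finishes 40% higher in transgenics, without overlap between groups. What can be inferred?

The first consideration is whether the outline measures brain. A mouse brain is only about 10 mm wide, so these voxels and manual alignment will admit some activity from scalp, skull and nearby vessels. That contribution may be appreciable, but creating the result would require it to differ by genotype and emerge only with time. The same outlining method applies to both groups, and equal starting values argue against a consistent anatomical or alignment bias. Shared spill-in would more probably dilute a true difference than create a 40% separation.

The second consideration is blood, since much of an antibody's apparent brain uptake is intravascular. Equal early values suggest similar delivery and vascular volume. Slower clearance in transgenics could contribute, but explaining the whole gap would require blood levels at least roughly 40% higher within 12 hours. That is a large divergence for a long-circulating antibody in littermates, and it could be checked by counting terminal blood.

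The third consideration is what retains the tracer. At twelve months, TgCRND8 mice have abundant plaque and vascular amyloid, making target binding plausible. However, 6E10 also recognises soluble human amyloid-beta and its precursor protein, and vessel leakiness could add retention. These possibilities limit how precisely the signal can be assigned, while leaving the group difference intact.

The reasonable inference is that the tracer accumulates or persists more in transgenic brain and distinguishes these animals from wild types by 12 hours, consistent with binding to amyloid-related targets. Establishing that it crosses the blood–brain barrier and binds parenchymal plaques specifically would require tissue localisation and a matched nonbinding antibody.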